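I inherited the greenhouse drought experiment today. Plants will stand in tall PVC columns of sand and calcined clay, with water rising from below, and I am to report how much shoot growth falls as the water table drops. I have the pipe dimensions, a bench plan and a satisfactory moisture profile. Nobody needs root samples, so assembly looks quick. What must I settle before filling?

A rushed build could give me stunted controls and thus a misleading drought response. Wick-watered soybean can stay small and shallow-rooted in bare PVC, so I will fit open-bottomed polyethylene sleeves throughout, borders included, despite harvesting only shoots. Evidence is limited to one soybean system, with no established cause. Skipping sleeves would first require comparing shoot mass and rooting depth in replicated lined and unlined columns.

I must also raise plants to maturity in our particular clay. Some clay wicks nicely yet leaves plants necrotic or dead.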